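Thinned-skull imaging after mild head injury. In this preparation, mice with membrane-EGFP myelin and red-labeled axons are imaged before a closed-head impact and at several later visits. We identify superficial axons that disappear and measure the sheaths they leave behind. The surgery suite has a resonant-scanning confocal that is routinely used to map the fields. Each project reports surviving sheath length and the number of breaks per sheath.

1. Book the two-photon system (920 nm) from the preinjury visit onward. Axonless sheaths can develop faint connecting stretches that confocal shows as breaks, probably overstating both fragmentation and shortening.
2. Calibrate detection on degenerating sheaths, so those stretches register through bone.
3. Examine suspected breaks plane by plane, since projections can obscure weak signal. Keep dim connections in the length, discounting only lost ends and dark spans beyond about 1.5 µm.
4. Cross-check damaged and spared sheaths on both microscopes during one visit, as this error has not been quantified.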